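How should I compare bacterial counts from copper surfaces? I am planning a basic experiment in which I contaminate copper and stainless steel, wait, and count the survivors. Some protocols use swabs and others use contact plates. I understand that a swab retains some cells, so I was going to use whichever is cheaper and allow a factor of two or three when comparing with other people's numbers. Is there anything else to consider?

Your allowance is reasonable for steel, but on copper expect contact plates to give something like 100–1,000 times more colonies, with wide variation. The leading explanation is that copper leaves cells injured. Placed directly on gel they may recover, whereas rubbing and vortexing kill them. Contact plates therefore make the same copper look less effective.

Choose swabs to resemble standard efficacy tests, or contact plates to find more recoverable cells. Never mix their counts. To relate them, do the following:

1. Sample separate, equal areas of both metals by both methods, with the same waiting time, medium and incubation.
2. Plate all the swab liquid. Zeros mean below detection, so gaps based on them are lower bounds.
3. For each metal, find G = mean log10(contact count) − mean log10(swab count).
4. Take G(copper) − G(steel) as the copper-specific effect.

Matching media is unlikely to remove the gap, which you can check by dividing one eluate between film and agar. The evidence covers few strains and products, so measure your own gap before converting anything.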